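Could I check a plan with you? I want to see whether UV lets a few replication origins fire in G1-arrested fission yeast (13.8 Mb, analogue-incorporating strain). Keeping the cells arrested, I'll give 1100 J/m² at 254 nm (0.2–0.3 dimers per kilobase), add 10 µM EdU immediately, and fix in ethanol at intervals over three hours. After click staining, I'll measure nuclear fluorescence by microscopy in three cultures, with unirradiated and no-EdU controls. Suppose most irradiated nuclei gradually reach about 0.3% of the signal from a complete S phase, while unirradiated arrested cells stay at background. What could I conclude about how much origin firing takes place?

Let's ask what else makes DNA in the irradiated cells. They carry out excision repair, which the unirradiated controls don't, so that contribution won't subtract out.

We have 13,800 kb at 0.2–0.3 dimers per kilobase, or about 2,800–4,100 lesions. At roughly 30 nucleotides per patch, complete repair inserts 80,000–125,000 nucleotides. A full S phase makes 27.6 million, so repair gives roughly 0.3–0.45%. That could never resemble full replication, but it matches our signal. Incomplete repair and shorter patches from the alternative Uve1 pathway would lower the estimate, while other photoproducts would raise it. Gradual labelling of most nuclei also fits repair.

Could we subtract that estimate and call the remainder firing? Nucleotide pools and EdU uptake may differ between G1 and S phase, so the calibration needn't cancel. Our entire signal equals only about 40 kb of replicated duplex, and a few short replication bubbles could hide within the uncertainty.

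We can conclude that there is very little DNA synthesis, most likely from repair, with no evidence that any origins fire. We can't exclude a few. To test that, we should use a rad13 uve1 double mutant, and check whether any remaining signal disappears when initiation is blocked.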